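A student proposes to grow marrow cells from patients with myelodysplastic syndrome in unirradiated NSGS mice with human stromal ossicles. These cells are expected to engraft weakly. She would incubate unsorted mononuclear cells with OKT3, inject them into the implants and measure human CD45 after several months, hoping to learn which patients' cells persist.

OKT3 pretreatment that restrains T cells given by vein can fail when the same cells enter an ossicle or bone. In unirradiated NSGS mice, this affects roughly half of poorly engrafting AML samples.

**Why might her design mislead her?** Her inoculum also contains T cells. Their expansion would raise human CD45 without showing myeloid engraftment, and graft-versus-host disease could cut the experiment short. The effect is known for AML and is a plausible, unproven risk for myelodysplastic cells.

**Where should she start?** She should borrow the AML procedure. After 6–8 weeks of ossicle development, she treats cells with 1 µg OKT3 per million for 15–30 minutes and injects 0.4–1.0 million intravenously without a wash. She scores CD3+ and myeloid cells separately.

**How should she confirm that choice?** Even AML results vary from lab to lab, so she should divide one T-cell-rich preparation between the routes, using 3–5 mice each. She measures blood CD3 every 2–4 weeks and ossicle engraftment at 24 weeks or humane endpoints. Her remaining patients' cells go in by vein.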